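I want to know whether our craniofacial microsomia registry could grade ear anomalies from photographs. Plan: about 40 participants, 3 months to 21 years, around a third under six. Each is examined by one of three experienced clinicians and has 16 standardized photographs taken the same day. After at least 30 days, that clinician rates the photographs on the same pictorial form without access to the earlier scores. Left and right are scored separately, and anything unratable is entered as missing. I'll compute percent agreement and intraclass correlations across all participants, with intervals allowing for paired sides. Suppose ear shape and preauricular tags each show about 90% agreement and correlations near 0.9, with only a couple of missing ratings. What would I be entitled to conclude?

I first consider what taking the photograph does to the thing being graded. Hair can cover a tag, flash can flatten the folds of an ear, and cropping can exclude part of the cheek. But those losses would appear as missing ratings or disagreements with the examination, and both are uncommon here. Correlations near 0.9 also reassure me that the agreement is not simply the result of calling most sides normal.

Young children might move or refuse to pose, and pooling could hide that. Ten percent disagreement is about eight of 80 sides, so if every error fell among the roughly 27 sides from children under six, their agreement would be about 70%. I think that extreme is unlikely. Ear shape and tags need only a sharp side view, which can be taken on a parent's lap, and no expression on command. Having only a couple of unratable items suggests that those views were obtained. I would still tabulate disagreements by age, accepting that the subgroup is small.

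Then there is the clinician, who sees each face twice and may remember a distinctive one despite the interval. For memory to create this result, though, it would have to supply side-specific grades for many patients after a month or more, when the features are already plainly visible. I expect little inflation from that. Using the same clinician does remove differences between raters, which defines what has been tested.

I would conclude that standardized photographs let experienced clinicians grade ear shape and preauricular tags in close agreement with their own examinations, which supports using them for these features in your registry. I would report the paired-side intervals and keep the claim to this age mix and protocol. It does not extend to canal patency or middle-ear anomalies, and agreement between different registry raters would need a second reader on the same photographs.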